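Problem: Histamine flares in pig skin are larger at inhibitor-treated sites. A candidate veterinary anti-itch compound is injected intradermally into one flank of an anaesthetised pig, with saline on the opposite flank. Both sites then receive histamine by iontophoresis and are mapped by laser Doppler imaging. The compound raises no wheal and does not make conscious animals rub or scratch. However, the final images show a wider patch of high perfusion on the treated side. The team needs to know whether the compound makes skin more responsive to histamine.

Map the response to the compound and to saline without histamine before drawing any conclusion about responsiveness. A site with no wheal or scratching can still have markedly increased blood flow. Injection can weakly activate nociceptors, and a drug or vehicle can relax vessels directly. An image taken only after histamine combines all these effects.

For orientation, a 100 µl saline injection in the human forearm gives a flare near 3 cm², and 1 mg of furosemide enlarges it by 3–4 cm². Even those values are tentative, with conflicting results across laboratories. They cannot be carried over to pigs or another compound, so find your own as follows.

1. Assign matched sites on opposite flanks to compound alone and an equal volume of saline alone, preferably testing two doses. Keep separate records of wheal and any scratching after recovery.
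2. Acquire a preinjection image, then one per minute for ten minutes. Begin with about 25 cm², widening the field if flare reaches its edge.
3. Define each site's threshold as baseline pixel mean + 2 standard deviations. Multiply the number of adjoining pixels above it around the puncture by pixel area.
4. Calculate compound minus saline within each animal at each time. Look for a greater excess at the higher dose, and use the spread of pilot differences to decide animal numbers.
5. Repeat with all four conditions on one schedule. Estimate the interaction as (compound with histamine − saline with histamine) − (compound alone − saline alone).

If the compound adds about as much area without histamine as with it, sensitisation has not been demonstrated. It has not been excluded either, since overlapping areas can combine nonlinearly. To investigate the compound's own flare, use vehicle at matching pH to examine formulation effects and local anaesthesia to examine the contribution of nerves.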